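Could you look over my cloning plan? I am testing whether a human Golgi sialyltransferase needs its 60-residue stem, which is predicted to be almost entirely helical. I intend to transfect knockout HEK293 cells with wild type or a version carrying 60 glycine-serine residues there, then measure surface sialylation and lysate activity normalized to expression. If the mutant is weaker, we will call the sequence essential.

Make three replacements, of about 4, 32 and 60 residues, and draw your conclusion from the most active. Sixty flexible residues can stretch over twice as far as sixty helical ones, so your mutant might be weak simply because its linker is too long. The 32-residue version could keep the activity it loses. Halving is only a lightly tested guide, so explore nearby sizes if nothing rescues. Full rescue at any size shows that activity does not require the sequence under your conditions, while one failed size proves little.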